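Dear student,

How far off is "off"? In yeast, glucose shuts down a commonly used gene switch, yet a potent enzyme placed behind that switch can still inhibit growth. The switch probably leaks, and a handful of enzyme molecules can modify a great many targets.

Speech researchers meet something similar when they play people's vowels back through headphones with the natural variability set to zero. Much of it can survive, probably because the software tracks and filters imperfectly. No mechanism links these cases, but in both a setting gets mistaken for a measurement. Bear that in mind for your own choice.

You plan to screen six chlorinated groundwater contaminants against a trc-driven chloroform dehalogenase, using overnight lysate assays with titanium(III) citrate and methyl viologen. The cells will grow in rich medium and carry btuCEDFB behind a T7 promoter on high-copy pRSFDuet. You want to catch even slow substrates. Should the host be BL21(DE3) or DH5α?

The argument for BL21(DE3) is that the B12 uptake genes are off anywhere without T7 polymerase. That too is a setting, like the glucose or the software's zero. Background transcription from many copies probably makes some transporter, and each transporter, like each enzyme molecule in the yeast, works repeatedly. Let the helper dictate your host and you may end up with weaker lysates, scoring real substrates as negatives.

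Choose DH5α. Its advantage is an empirical matter, established only narrowly, but with trc it can substantially beat BL21(DE3) even without extra uptake genes. And whereas the remainder is a nuisance in those other fields, you want this one: the helper roughly doubles cobalt loading and activity despite the missing polymerase. Keep it, supply 1 µM hydroxocobalamin, and induce anoxically overnight at 15 °C. Before screening, confirm the choice on chloroform, comparing both hosts with identical plasmids by product formed per amount of cells.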